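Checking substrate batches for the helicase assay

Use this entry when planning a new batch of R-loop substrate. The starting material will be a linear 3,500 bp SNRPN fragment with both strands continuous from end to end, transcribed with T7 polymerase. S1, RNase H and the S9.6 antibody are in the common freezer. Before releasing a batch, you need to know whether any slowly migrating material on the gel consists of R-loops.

1. Run the ordinary RNase H negative control. It can mislead when a nontemplate nick frees a flap and RNA removal exposes the template to S1. Here the displaced strand is anchored at both ends, so the duplex re-forms.
2. Compare treated and untreated aliquots, with and without S1, beside untranscribed DNA, which marks duplex mobility. Expect minimal cutting after RNase H.
3. Confirm that RNase H abolishes the S9.6 supershift, since this reports the hybrid itself.
4. If the slow material requires transcription and collapses with RNase H, accept it as R-loops and release the batch.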